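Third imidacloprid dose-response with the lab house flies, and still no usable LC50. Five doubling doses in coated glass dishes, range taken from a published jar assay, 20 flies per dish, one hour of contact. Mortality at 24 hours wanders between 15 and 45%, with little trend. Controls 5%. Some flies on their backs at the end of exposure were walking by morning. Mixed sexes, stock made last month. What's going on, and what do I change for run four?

Your doses probably aren't translating into different amounts inside the flies. Dry imidacloprid crosses the cuticle poorly, so extra residue adds little, and flies knocked down during a short exposure can recover. Check whether the published assay used continuous exposure or sugar, since its range wouldn't then transfer. Mixed sexes and single dishes add noise, and the stock may have degraded if kept in the light.

For run four, I'd switch to feeding. Make fresh stock, coat sugar with it in acetone and let it dry completely. Find the range with tenfold steps, say 0.1 to 1,000 micrograms per gram of sugar, plus an acetone-treated control. Use three cups of 20 females per dose, three to five days old, with water and the treated sugar as their only food. Score at 24, 48 and 72 hours, counting dead and knocked-down flies separately, and fix 72 hours as the endpoint. One middle dose made from the old stock will reveal any major loss of potency. Then run five or six doses spanning roughly 10 to 90% mortality on three separate days.

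If you specifically need contact toxicity, use continuous exposure with food and water, and coat the lids too so flies can't escape the residue. If that curve stays flat, use topical dosing and report an LD50.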